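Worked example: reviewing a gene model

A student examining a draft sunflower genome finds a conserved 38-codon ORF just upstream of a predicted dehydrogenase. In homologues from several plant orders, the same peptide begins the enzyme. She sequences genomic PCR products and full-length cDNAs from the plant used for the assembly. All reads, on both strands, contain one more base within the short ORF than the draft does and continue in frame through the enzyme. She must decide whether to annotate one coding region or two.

The extra base is present in both DNA and RNA from the very plant that supplied the assembly. With that base restored, the apparent upstream stop codon is out of frame, and no separate short ORF remains.

Joined homologues need cautious interpretation when a gene really produces a transcript with a separate upstream ORF. Alternative splicing can attach a genuine regulatory peptide to the main protein, and such forms may make up about a quarter of homologous transcripts across distant lineages. In that situation, one calculates the fused fraction and compares it with those of known regulators before rejecting anything. Here the separation exists only in a faulty draft sequence, so the ordinary reading is correct: the peptide is the enzyme's N-terminus.

The student should proceed with a routine correction.

1. Inspect the sequencing traces around the extra base. Clean peaks on both strands support the call, and the original assembly reads can provide further confirmation.
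2. Insert the base in the working genomic sequence and align the cDNAs to it to establish the exon boundaries.
3. Translate from the upstream AUG, confirming that the frame continues to the enzyme's normal stop codon.
4. Align the extended protein with its homologues. The restored segment should occupy the same position as their N-terminal segments.
5. Annotate one coding region, remove the upstream ORF feature and submit the supporting sequences with the correction.

The previously assigned start now appears as an internal methionine in the model. Conservation of the first 38 codons is readily explained by their belonging to the enzyme. A reporter comparison of native and frameshifted leaders is unnecessary for this decision, because the sequenced transcripts contain no independently terminating ORF at that position to test.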